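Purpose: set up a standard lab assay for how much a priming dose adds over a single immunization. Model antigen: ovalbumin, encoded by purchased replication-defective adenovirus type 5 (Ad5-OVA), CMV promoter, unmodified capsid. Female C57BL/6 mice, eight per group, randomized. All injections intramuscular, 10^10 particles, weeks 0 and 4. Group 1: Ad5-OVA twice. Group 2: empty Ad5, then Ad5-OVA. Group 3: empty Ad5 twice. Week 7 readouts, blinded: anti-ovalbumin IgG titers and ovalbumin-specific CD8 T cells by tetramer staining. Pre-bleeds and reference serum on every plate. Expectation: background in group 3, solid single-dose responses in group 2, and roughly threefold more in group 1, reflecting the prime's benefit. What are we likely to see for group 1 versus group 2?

Randomization, blinding and reference serum cover the main measurement risks. Assuming twofold scatter between mice, eight per group also gives a reasonable chance of detecting a threefold difference. The groups will have seen ovalbumin for different lengths of time, but that is inherent in priming, and both are sampled three weeks after their last dose.

The harder question is whether group 2 receives an effective single dose. Empty Ad5 lacks ovalbumin but carries the same capsid, and 10^10 particles amount to a few micrograms of highly immunogenic viral protein. Neutralizing antibodies and vector-specific T cells develop within about two weeks, so both should be established by week 4. Intramuscular delivery may allow some transduction despite them, but ovalbumin must be made by transduced cells, and blocking entry or clearing those cells cuts the antigen dose.

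Matching vector exposure does not cancel this effect. Group 1 receives its first Ad5-OVA unopposed, and the resulting antibodies and CD8 cells should persist through week 7 even if the second injection adds little. Group 2 must start its response from a single, partly neutralized dose. Group 3 cannot reveal that suppression because it should read as background either way.

I therefore expect strong responses in group 1 and weak ones in group 2, possibly near background, although results differ between labs and prior Ad5 exposure has occasionally raised antibody responses instead. The gap could be well above threefold and may differ between IgG and tetramer readouts. It would overstate the benefit of priming because the comparator has been suppressed.

Before adopting the assay, I would replace group 2's week 0 injection with formulation buffer and keep its Ad5-OVA at week 4. Comparing group 1 with those mice will measure what a prime adds over a true single immunization.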